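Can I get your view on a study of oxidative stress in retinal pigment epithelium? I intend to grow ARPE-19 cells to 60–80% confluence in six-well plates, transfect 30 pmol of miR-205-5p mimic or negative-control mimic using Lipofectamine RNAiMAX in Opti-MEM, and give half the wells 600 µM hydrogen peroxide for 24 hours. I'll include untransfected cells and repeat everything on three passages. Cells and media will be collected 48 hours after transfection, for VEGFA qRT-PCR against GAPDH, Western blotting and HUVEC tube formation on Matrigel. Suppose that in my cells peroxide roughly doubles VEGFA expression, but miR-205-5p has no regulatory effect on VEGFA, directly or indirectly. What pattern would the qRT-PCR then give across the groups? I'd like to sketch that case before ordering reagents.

You would see two levels, set entirely by peroxide. Taking untreated, untransfected cells as 1, the sketch would look roughly like this:

| Transfection | No peroxide | 600 µM peroxide |
|---|---|---|
| Untransfected | 1 | 2 |
| Negative-control mimic | 1 | 2 |
| miR-205-5p mimic | 1 | 2 |

With GAPDH steady and good amplification efficiency, a doubling corresponds to a VEGFA ΔCt about one cycle lower in the peroxide wells. If miR-205-5p has no direct or indirect effect on VEGFA, raising its level will neither lower baseline expression nor blunt the induction, however well the transfection works. The ratio of miR-205-5p mimic to control mimic should be near 1 in both conditions.

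You might wonder whether cell loss from the lipid could produce a drop that looks like regulation. For that, the miR-205-5p wells would have to suffer more than the control-mimic wells, but both receive the same reagent, amount of RNA and exposure time. RNAiMAX with 30 pmol per well, roughly 10 to 15 nM in a usual volume, is also a routine condition that ARPE-19 cells generally tolerate well. Normalising to GAPDH means that having somewhat fewer cells does not in itself lower the VEGFA value. Any mild transfection stress would shift both mimic groups together, and your untransfected wells would show it, so it won't create a difference between the mimics.

Across three passages, expect scatter of a few tenths of a cycle, with no consistent ordering of the three transfection groups. Analysing ΔCt values with passage as a block should show a peroxide effect, with no mimic effect and no interaction between them. Draw three similar bars at 1 and three similar bars at about 2.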